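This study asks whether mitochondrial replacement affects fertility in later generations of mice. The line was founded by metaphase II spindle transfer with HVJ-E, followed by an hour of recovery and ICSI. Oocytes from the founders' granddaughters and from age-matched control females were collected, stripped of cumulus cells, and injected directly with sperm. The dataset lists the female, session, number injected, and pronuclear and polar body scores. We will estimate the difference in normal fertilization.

Activation before sperm entry can distort fertilization rates when the scored oocytes have themselves undergone spindle transfer and then waited for ICSI. Injecting before an immediate transfer may prevent this, although findings differ among laboratories and anyone making new founders should compare both orders locally. Here, reconstruction occurred two generations earlier, and the scored oocytes underwent neither spindle aspiration nor fusion. We will therefore use the standard analysis, modeling the proportion with two pronuclei and a second polar body by logistic regression, with group fixed and female and session random.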